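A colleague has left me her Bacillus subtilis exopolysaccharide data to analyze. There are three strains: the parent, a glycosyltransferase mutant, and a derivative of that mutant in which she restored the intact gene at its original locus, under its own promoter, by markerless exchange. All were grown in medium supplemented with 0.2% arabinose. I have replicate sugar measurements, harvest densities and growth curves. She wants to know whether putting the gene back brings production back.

The restored gene sits in its normal chromosomal position under its normal promoter, and that decides how I treat these data. Seeing 0.2% arabinose beside a glycosyltransferase would concern me if the gene were on a multicopy pBAD plasmid. In that arrangement, leakage can be sufficient and induction can oversupply the enzyme, hiding a real rescue. Her strains have no such construct. Arabinose is just a sugar in a medium they all share, so I have no reason to request a dose series or an overexpressing parent.

I'll do the ordinary comparison. After checking on the curves that the harvests fell in the same growth phase, I'll divide each sugar reading by its cell density. Percent recovery is the restored strain's gain over the mutant, divided by the parent's lead over the mutant, times 100. I'll show the spread among replicates too.

A return to the parental level supports the mutation as the cause. If production stays low, I'll take that at face value, verify the repair, and consider a mutation elsewhere.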